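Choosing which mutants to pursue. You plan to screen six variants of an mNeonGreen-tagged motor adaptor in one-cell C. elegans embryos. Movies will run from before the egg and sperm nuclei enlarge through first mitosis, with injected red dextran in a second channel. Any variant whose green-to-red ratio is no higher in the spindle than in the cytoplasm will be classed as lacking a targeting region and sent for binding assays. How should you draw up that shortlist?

**Problem.** This rule can send working variants for months of biochemistry. Once the nuclear envelope breaks down in an early C. elegans embryo, dextran itself builds up in the spindle region. A variant that concentrates there just as much gives a flat ratio and looks defective. Different dextran sizes build up almost simultaneously, so another size is unlikely to help.

**Solution.** Score the variants without the red channel.

1. Remove background and correct the movies for photobleaching.
2. Obtain each embryo's baseline by averaging three 13.6 µm diameter circles before its egg and sperm nuclei enlarge.
3. Follow mean spindle intensity over time, excluding bright spindle poles with 4.09 µm diameter circles.
4. Divide that trace by the baseline.
5. Image free mNeonGreen as a separate control. Compare its highest spindle-to-cytoplasm ratio 2–3.5 minutes after breakdown with each variant's ratio at peak intensity.

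**If the screen requires an injected reference.** Dilute the labelled tracer in 1× phosphate-buffered saline and inject the gonads of worms expressing a free fluorescent protein of a different colour. After at least three hours at 22 °C, film a few embryos. Compare the two spindle-to-cytoplasm ratios about two to four minutes after breakdown, once the initially nuclear free protein has levelled off.

Accept a tracer that matches the protein near one. Reject one that is clearly higher, which hides enrichment, or clearly lower, which exaggerates it. If both remain equally above one, look into accessible volume and optics before scoring. Polyethylene glycol is the first substitute to try. At least one such tracer does not build up in these embryos, but that falls short of showing it behaves like a passive protein, so apply the same test.

**Decision.** Shortlist the variants that lose enrichment relative to wild type on the baseline measure and do no better than free mNeonGreen.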